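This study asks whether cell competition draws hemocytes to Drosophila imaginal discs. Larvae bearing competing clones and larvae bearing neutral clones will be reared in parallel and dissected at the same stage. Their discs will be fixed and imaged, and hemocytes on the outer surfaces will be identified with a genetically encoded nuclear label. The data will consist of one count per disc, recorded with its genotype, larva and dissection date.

The primary outcome will be wash-resistant hemocytes per disc, measured at a calibrated level of washing. Unwashed discs carry a variable load of loose cells that obscures recruitment, while harsh washing removes recruited cells too. Unequal retention between genotypes will therefore be treated as the effect of interest.

After fixation (4% paraformaldehyde, 30 minutes, room temperature), pilot discs will receive zero to five gently rotated 10-minute washes in PBS with 0.1% Tween-20. We will plot counts against wash number and select a setting that gives low, consistent control counts while a known recruiting condition retains cells. We anticipate three or four washes. Number, duration and agitation will then be locked, reported and applied to independent samples.

A null result will be judged against this curve. High, scattered controls suggest underwashing, whereas bare positive controls suggest overwashing.

Because results differ among laboratories, the pilot must confirm that a useful window exists here. Nuclear area, a proxy for flattening, will provide a check independent of detachment. We will not infer total contact in living larvae.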